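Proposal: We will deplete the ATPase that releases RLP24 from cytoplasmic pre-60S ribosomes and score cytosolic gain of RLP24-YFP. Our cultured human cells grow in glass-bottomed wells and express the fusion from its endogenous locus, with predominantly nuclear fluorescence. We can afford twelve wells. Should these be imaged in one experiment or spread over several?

Review: Overexpression would be the customary worry, but endogenous tagging answers it. I also considered that cytosolic intensity lumps free and bound protein together, since a large bystander pool can bury a selective change. Skull scans can miss locally impaired healing in this way, by including unaffected bone. In Arabidopsis, strongly cytosolic RPL24C-YFP even fades during a block, for reasons unknown, so nucleolar YFP-NOG1-1 and biochemical confirmation are used instead.

Burying the gain requires substantial cytosolic signal at the outset. Your reporter starts in the nucleus, and in human cells failed release does raise its cytosolic level. Keep it, and spread the wells over three independent experiments, each with two depleted and two control wells. Image identically and compare background-subtracted cytosolic means, treating each experiment as one replicate.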